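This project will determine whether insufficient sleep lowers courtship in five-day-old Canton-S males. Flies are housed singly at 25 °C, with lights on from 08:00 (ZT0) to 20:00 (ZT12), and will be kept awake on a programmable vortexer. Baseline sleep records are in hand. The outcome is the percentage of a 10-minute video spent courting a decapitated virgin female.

The primary treatment will run from ZT12 to ZT4 at 15 seconds per minute, because 16 hours strongly suppresses courtship. We will compare it with undisturbed males and with males shaken over ZT20-ZT4 at 30 seconds per minute. Both treatments total four hours of shaking and end together, so lower courtship after the longer one will implicate sleep loss over mechanical stress.

Secondary arms, each with simultaneous controls, will cover ZT12-ZT0, where we expect little change, and ZT16-ZT4, where we expect a reduction. An overnight null will apply only to that schedule.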